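When mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells are seeded together in microwells, excess XEN can wrap the ES cluster completely and shut TS out. Adding XEN to improve the outer coat can therefore cost you the ES–TS contact that an embryo-like structure needs. This can happen at roughly ten XEN cells per structure, although the frequency and exact threshold aren't established. Results differ between labs, so check the effect in your own lines.

On average, XEN adheres to ES more strongly than TS does, so it likely outcompetes TS for the ES surface. That link isn't established, and XEN's softness may instead, or also, let it close around ES once enough cells are present. Limiting XEN makes sense either way.

Seed four to five XEN, five to six ES and about fourteen TS cells per microwell. For 1,200 microwells, use 5,000–6,000 XEN, 6,000–7,000 ES and 15,000–19,000 TS cells. This standard dose usually lets XEN cover both compartments, though it isn't necessarily optimal.

Fix parallel samples on days 1 and 3, and stain for Oct4 (ES), Tfap2c (TS) and Gata4 (XEN). Look for one ES compartment touching one TS compartment, both inside a XEN monolayer by day 3. A continuous coat alone does not show success, because it may enclose only ES. If XEN lies only on ES on day 1 but TS still touches ES directly, keep culturing the rest, since XEN normally spreads over TS later.

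To check your lines, seed five and ten XEN cells per microwell side by side, keeping ES and TS constant. In three repeats, score about 100 structures per dose on both days for TS exclusion, complete coats and correct form. If exclusion is consistently higher at ten, use five, trying intermediate doses if day 3 coats are incomplete. Otherwise, use ten only if it consistently gives more correct structures. This shows whether dose matters, but not why. Repeat it if ES number or cell size changes.

These doses apply to one set of mouse lines mixed simultaneously, and aren't established for induced endoderm, staggered addition or human cells. Even with low XEN, expect only about one in seven wild-type structures to form correctly, mainly because ES or TS forms several compartments. If those compartments touch directly under a normal coat, keep the XEN dose. Overexpressing E-cadherin in ES and P-cadherin in TS, with wild-type XEN, nearly triples the yield.

If your numbers give complete coats and rarely exclude TS, keep them. Otherwise, seed four to five XEN cells per microwell, and go higher only if your comparison gives more correct structures.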